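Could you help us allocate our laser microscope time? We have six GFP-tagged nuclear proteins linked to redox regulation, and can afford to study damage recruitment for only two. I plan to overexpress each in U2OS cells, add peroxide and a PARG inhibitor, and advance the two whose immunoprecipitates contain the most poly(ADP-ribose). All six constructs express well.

Before ranking anything, compare total peroxide-induced PAR for each construct with GFP alone, keeping PARG inhibited. Overexpressed CHD6 suppresses PAR formation despite that inhibitor. Your candidates are untested, but any that behave likewise could be discarded simply for lacking polymer to bring down.

If induction survives throughout, proceed. Otherwise, incubate extracts of all six with biotin-PAR on streptavidin beads, wash, and immunoblot for GFP. Run biotin-only beads, GFP alone and the known binder GFP-CHD4 alongside. Give the microscope time to candidates showing clear PAR-specific capture relative to input.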